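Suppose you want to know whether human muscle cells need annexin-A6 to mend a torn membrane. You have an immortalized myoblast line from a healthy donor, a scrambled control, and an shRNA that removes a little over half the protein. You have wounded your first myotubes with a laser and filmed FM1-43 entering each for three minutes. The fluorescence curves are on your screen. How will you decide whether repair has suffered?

Most of you would count the curves that keep climbing steeply. But after partial knockdown, about half may creep upward or level off very high, probably because residual protein varies. Counting only obvious failures can understate the defect, so make each cell's later fate your endpoint.

Grow the cells on gridded glass. Annexin-depleted myoblasts may not fuse, and if yours don't, transduce about eight hours into differentiation. Photograph each field, note its grid code, and number your targets and some unwounded neighbors. Wound in 2 mM calcium, at a dose most controls survive, and record the dye. One hour later, photograph the same fields.

Now divide missing wounded cells by all wounded cells, and compare with scrambled controls. Never discard a vanished cell, because its disappearance is your result. Report the traces alongside as repaired, unrepaired or undetermined.

Laboratories have had mixed results with this, so check it yourselves. Unwounded neighbors should stay attached in both groups, remaining cells should pass a viability stain, and clearly unrepaired traces should predict loss.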